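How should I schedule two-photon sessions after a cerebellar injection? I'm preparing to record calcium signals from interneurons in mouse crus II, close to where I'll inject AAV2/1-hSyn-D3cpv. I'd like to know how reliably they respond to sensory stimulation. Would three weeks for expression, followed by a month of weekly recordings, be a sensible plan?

Best answer: Start imaging on days 3–4. In young C57BL/6 mice given 35 nL at 1–5 × 10^8 transducing units/µL, these cells are usable only until about day 6. Axons then bleb and cells die, though how many has not been counted.

To reach about day 12, give 15% D-mannitol in PBS intraperitoneally at 30 mL/kg, 15 minutes before the virus, and mount the window 24 hours later.

Pilot your batch with two or three mice at full dose and two or three at a tenth. Look for blebs and missing cells every 2–3 days, from day 3 until three days beyond your planned finish. Wait as usual if full dose is harmless, or use the dilution if it alone stays healthy and is bright enough.

Is this sure to work? No. Early imaging is feasible, but it hasn't been shown to give better recordings, and mannitol only delays the damage. Unless your pilot clears a dose, use mannitol and try finishing by day 10, or 2–3 days before any earlier damage.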